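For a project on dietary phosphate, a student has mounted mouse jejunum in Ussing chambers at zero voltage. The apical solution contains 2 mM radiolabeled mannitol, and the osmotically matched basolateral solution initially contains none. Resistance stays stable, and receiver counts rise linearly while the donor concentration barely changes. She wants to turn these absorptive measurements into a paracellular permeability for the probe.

Steady absorptive flux is the sum of carrier transport and diffusion: J = Jcarrier + P·C. For a transported solute such as phosphate, even a saturated carrier can contribute heavily, so reversing the gradient is necessary to estimate P.

Here the solute is mannitol, which has no appreciable carrier route across jejunum. The first term vanishes, leaving P = J/C.

Divide the accumulation rate in nmol/s by the exposed area in cm², then by 2,000 nmol/cm³. This gives permeability in cm/s, and her existing measurements are sufficient.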